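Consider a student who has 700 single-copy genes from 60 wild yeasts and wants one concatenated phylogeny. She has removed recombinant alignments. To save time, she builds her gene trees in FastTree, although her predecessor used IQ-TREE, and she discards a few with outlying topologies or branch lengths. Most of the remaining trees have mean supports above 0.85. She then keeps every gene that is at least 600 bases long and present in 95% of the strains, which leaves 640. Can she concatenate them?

She should go ahead with all 640 genes, and she has nothing to recalibrate.

Some of you hesitated at the change of program, so let us recall when it matters. FastTree generally reports much higher SH-like supports than the SH-aLRT values you get from IQ-TREE, even on a common scale. If you admit genes by their mean support, and you borrow the threshold from an IQ-TREE pipeline, FastTree may let almost everything through. You would then return to IQ-TREE in fast mode or calibrate a new threshold against it.

Now look at what admitted her genes. She used length and presence across strains, and her outlier screen used topologies and branch lengths. No support value decided anything. She kept most of her genes because most were long and well sampled.

So she joins the alignments and infers the final tree in IQ-TREE, with model selection and several independent searches. In her methods, she reports both programs, the models, her criteria and the number of genes retained.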